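When something is missing from a sample, was it ever there? In mildly heated yeast, a protein can form visible clusters yet be absent from granules collected by centrifugation. Standard markers remain, but its own association probably breaks during lysis. Crosslinking beforehand can reveal it.

Macrophages lifted from a dish by long, warm Accutase digestion stain weakly for the surface protein CD11b, probably because the enzymes cut it. Plenty of live cells are recovered, so the harvest looks successful. In both cases, preparation creates an apparent natural shortage.

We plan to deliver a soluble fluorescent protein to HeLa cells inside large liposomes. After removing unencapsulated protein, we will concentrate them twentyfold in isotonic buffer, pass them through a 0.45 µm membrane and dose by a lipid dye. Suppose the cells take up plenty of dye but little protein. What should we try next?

Unattached contents must again outlast a processing step, while a more firmly held marker reports success.

| System | Step | At risk | Still present |
|---|---|---|---|
| Yeast | Lysis | Labile partner | Granule markers |
| Macrophages | Digestion | CD11b | Live cells |
| Liposomes | Filtration | Enclosed protein | Lipid dye |

Leakage would make a good formulation look badly loaded. This needs testing in these liposomes, since the cases share no demonstrated mechanism. There is a closer precedent, though: filtering concentrated baculovirus can sharply reduce delivery of enclosed protein while nearly preserving titre, probably through envelope damage. Its remedy is to move the step, as slower flow cannot be assumed to help.

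Before reformulating, filter half a concentrate and compare protein delivery with the unfiltered half at equal, non-saturating lipid doses. Measure the cells, because escaped protein still fluoresces in the stock. If filtration lowers delivery, filter only the dilute suspension, concentrate aseptically and check that delivery recovers.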